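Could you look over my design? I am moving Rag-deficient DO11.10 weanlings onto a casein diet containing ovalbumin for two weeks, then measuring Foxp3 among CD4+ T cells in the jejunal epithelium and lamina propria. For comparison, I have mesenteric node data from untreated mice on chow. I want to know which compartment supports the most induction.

Add littermates on casein without ovalbumin, and measure both jejunal compartments in them. Untreated mice of this strain can have higher gut Treg percentages than wild type, although Tregs are absent from thymus and scarce in spleen and nodes. Your node baseline could therefore exaggerate induction.

Casein lowers this background without eliminating it, so start the base diet before weaning and keep an untreated chow group. Compare counts and frequencies compartment by compartment. Examine thymus directly, because Helios, Neuropilin-1 and demethylation can make these cells seem thymus-derived. Reports conflict, so check your colony first.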